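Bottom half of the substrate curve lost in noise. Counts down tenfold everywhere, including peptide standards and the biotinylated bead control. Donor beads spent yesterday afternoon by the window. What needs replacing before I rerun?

Replace the donor beads. They are light sensitive, and an afternoon by the window has very likely bleached them. The biotinylated bead control needs no enzyme, substrate or antibody, so its tenfold drop puts the fault in detection. The low end of your curve has probably just sunk into the background.

Acceptor beads are much less light sensitive, so keep them unless they were premixed with the donors or got hot. Nothing here points to your membranes, substrate or standards.

Before spending samples, run the biotinylated control in triplicate with exposed and unexposed donors, using the same buffer and plate. Include blanks and read after 30 to 60 minutes in the dark.

- If unexposed donors restore the counts, discard the exposed tube and any dilutions made from it. Bleaching is permanent.
- If both stay low, check that you used the Alpha protocol and a white opaque plate, then repeat with fresh buffer and control beads. Azide quenches the signal, and free biotin competes for streptavidin.
- If fresh reagents also fail, try another Alpha reader and have yours checked.

If that was your only donor stock, order more now. For the rerun, use your usual bead concentration, typically 20 µg/mL final, and add donors last under subdued light, below about 100 lux. Incubate the plate sealed and covered, and let it reach the reader's room temperature before reading. Confirm that the lowest standards you need separate clearly from the blank, then repeat the whole substrate curve, since the surviving top half won't give a reliable Km.

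If you froze leftover stopped reactions, you may only need to repeat the detection step with fresh standards. Store the new donors at 4 °C in foil, and bring only the day's volume to the bench.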